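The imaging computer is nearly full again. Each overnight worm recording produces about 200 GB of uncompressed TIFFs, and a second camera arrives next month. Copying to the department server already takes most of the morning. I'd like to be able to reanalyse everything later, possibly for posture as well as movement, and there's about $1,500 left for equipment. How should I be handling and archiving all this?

I'd compress each recording losslessly on the imaging computer, transfer it automatically, and spend the money on hard drives. Use ffmpeg to make hourly FFV1 videos at the original bit depth, keeping timestamps and settings alongside. This preserves every pixel for posture analysis and typically halves the size.

It should also speed up copying, since thousands of small TIFFs transfer slowly. Gigabit Ethernet moves 200 GB in about 35 minutes, so if one large file copies at only 11 MB/s, ask IT to check for a 100 megabit link.

Your budget should cover roughly four 16 to 20 TB drives and a dock. Use them as duplicate pairs, with one copy in another building, or let the server hold the second copy if your quota allows. Have the script delete TIFFs only after the decoded frames match the originals and both copies pass checksums.

Even compressed, two cameras running five nights a week will produce about 50 TB a year, filling those pairs in about eight months. To last longer, crop to the arenas and record in 8 bit. If that isn't enough, try H.264 at around CRF 18, which is often over ten times smaller. First check that posture and quiescence scores match on a few recordings, because lossy compression alters the pixel noise that frame subtraction sees.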